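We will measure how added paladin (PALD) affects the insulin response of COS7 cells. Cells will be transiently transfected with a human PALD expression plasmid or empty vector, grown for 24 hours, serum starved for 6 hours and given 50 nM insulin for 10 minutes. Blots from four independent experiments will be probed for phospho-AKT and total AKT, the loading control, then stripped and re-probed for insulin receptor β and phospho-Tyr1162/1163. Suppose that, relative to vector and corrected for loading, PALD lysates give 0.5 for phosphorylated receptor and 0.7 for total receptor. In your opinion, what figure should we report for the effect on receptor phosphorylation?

I have two quantities that fell together. Phosphorylated receptor is at 0.5, but there is only 0.7 as much receptor to phosphorylate. If each receptor behaved normally, the phospho signal would already be 0.7, so the remaining change is 0.5 divided by 0.7, or about 0.71. The loading correction cancels in that ratio.

Could insulin run out or the timing distort this? A millilitre at 50 nM holds about 3 × 10¹³ molecules, against very roughly 10¹⁰ receptors on a million cells, so depletion is negligible. Autophosphorylation develops within a few minutes, while substantial receptor degradation takes hours. The lower receptor level therefore most likely predates stimulation, and I am looking at a near-maximal response.

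I also wonder about the IGF1 receptor, whose activation loop is recognised by these phospho-antibodies and whose β subunit runs at nearly the same size. Insulin at 50 nM can partly activate it. If it supplied, say, a fifth of the control signal and were unaffected by PALD, the true ratio would be about 0.54. That would change the size but not the direction, and nothing given establishes such a contribution. Immunoprecipitating the insulin receptor would settle it if strict specificity is needed.

Finally, only some cells take up the plasmid. Halving the whole signal suggests that a good share did, and untransfected cells would tend to dilute the effect, so I would treat the figure as a culture average.

I would report phosphorylation per receptor as about 0.7 of the vector control, a reduction of roughly 30%, calculating the phospho-to-total ratio within each of the four experiments before averaging. Alongside it I would report the separate 30% fall in receptor abundance. Together these account for the 50% fall in phosphorylated receptor, which should not be presented as a halving of phosphorylation per receptor.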